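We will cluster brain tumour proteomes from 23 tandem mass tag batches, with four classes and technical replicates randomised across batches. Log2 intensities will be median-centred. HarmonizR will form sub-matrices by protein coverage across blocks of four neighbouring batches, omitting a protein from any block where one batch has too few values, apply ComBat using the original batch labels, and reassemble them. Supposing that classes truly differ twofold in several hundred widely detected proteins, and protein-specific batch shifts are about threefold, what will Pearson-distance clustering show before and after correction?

A threefold batch shift is about 1.6 log2 units, against one unit for a class difference. Taking roughly 5,000 proteins, of which 400 distinguish classes, batch contributes around 12,500 units of squared difference and class only 400. Median-centring cannot remove this thirtyfold excess because the shifts are protein-specific.

Blocking might seem to weaken the correction, but it only determines which values are processed together. ComBat still estimates each original batch separately, and omitted values become missing, so they carry no uncorrected shift. The cost is coverage. If a protein independently fails in 5% of batches, about 81% of four-batch blocks survive, and two samples from different blocks share roughly two thirds of such markers. That leaves around 260 of 400. Sparse proteins suffer much more, but the class signal lies in widely detected ones.

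Chance class imbalance could also make ComBat subtract some biology. With roughly ten randomised samples per batch, batch means absorb around a tenth of the class variance, which is too little to erase it.

Before correction, samples should cluster mainly by TMT batch. Afterwards, they should cluster mainly into the four classes, with technical replicates close together and batches intermixed. Correlations should be calculated over shared observed proteins, without filling gaps with zeros.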